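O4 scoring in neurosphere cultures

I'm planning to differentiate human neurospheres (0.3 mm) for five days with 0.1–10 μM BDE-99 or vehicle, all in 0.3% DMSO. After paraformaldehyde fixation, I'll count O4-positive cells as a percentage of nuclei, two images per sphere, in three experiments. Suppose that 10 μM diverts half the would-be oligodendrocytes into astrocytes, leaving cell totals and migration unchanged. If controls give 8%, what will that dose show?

The 10 μM dose should show about 4% O4-positive cells, against 8% in controls. Half of the cells that would have become oligodendrocytes now become astrocytes, which don't stain for O4 but still contribute their nuclei. In a field of 500 nuclei, you would count about 20 positive cells instead of 40.

The thing that could undo this reading is general toxicity, since five days of exposure to a harmful dose could also leave fewer oligodendrocytes. However, killing all cell types equally would lower both the O4 count and the nuclear count, leaving the percentage about the same. Toxicity would have to hit the oligodendrocyte lineage preferentially, and broadly sick cultures would be expected to show fewer cells or shorter migration as well. In your scenario, both are unchanged, and the missing oligodendrocytes are alive as astrocytes. The DMSO is the same in every group, so it can't create the difference either.

Unchanged migration also means that images taken at matching positions in the migration zone should sample comparable populations. Individual spheres will scatter around the expected value, so average them within each experiment and treat the three experiments as your replicates. The astrocyte share will rise by four percentage points, although O4 staining itself reports only the fall in oligodendrocytes.

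The straightforward prediction holds: you should see roughly 4%, or half the control value, reflecting a real reduction in oligodendrocyte formation.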